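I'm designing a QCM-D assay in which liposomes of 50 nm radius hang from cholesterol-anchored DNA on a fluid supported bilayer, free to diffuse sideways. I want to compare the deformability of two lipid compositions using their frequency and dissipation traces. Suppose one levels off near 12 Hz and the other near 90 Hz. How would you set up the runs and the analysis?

With those plateaus, I would compare both compositions at |Δf| = 10 Hz, assuming that is far above your noise.

On fixed DNA tethers, liposomes give a ΔD/|Δf| that goes up some 40% as the shift goes down tenfold. Whether mobile tethers behave identically is unsettled, but guarding against it is cheap. Such a drift would separate your plateau ratios by about a third with no difference in deformability. Straight-line extrapolation to zero would also mislead, since the two intercepts would come from different windows on a curve.

Prepare the bilayer and DNA identically for each run, use the same buffer, and check that the liposome sizes agree. After the last rinse, immediately before adding liposomes, reset both signals to zero so that the bilayer and DNA contribute no offset. Export one overtone with one frequency normalization.

Then find the moment at which each trace passes 10 Hz, which will be early in the stronger binder's curve. Base your deformability comparison on the ΔD values at those moments.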